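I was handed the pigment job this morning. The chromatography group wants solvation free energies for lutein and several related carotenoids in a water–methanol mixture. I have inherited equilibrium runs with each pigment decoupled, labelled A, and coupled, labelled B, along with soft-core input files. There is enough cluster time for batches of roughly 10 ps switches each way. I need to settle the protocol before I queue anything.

I should put enveloping distribution sampling on top of the soft cores, with negative s and an offset that moves. These pigments displace a lot of solvent, and a plain linear ramp would evict it late and irreversibly.

First I need ΔU = U_B − U_A from both inherited runs, evaluated exactly as in the switches and checked for singular overlaps. Its means μ and standard deviations σ give me E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). My potential is then U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT.

Whenever leftover solvent keeps ΔU above the target E, coupling will strengthen and drive it out. I'll try α = −10 first. Going near zero just returns me to linear coupling, while going very negative squeezes the intermediate distributions too much.

I must count the shifting offset in the work and add μ_B after the Bennett analysis. I can't assume that a benefit in water holds in this mixture, so I'll compare dissipation against a small linear batch first.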